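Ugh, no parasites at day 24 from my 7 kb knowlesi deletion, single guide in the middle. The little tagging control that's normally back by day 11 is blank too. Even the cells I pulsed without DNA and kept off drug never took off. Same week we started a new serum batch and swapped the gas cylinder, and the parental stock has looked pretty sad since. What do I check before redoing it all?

Check the gas and serum first. The no-DNA, no-drug cells should have grown within days, and the parent is struggling without being pulsed, so this looks like a culture problem and tells you nothing yet about your deletion.

Read the cylinder label today to confirm it's your usual mix (typically 5% CO2 and 1 to 5% O2, with the rest nitrogen), and check the flow and seals. Medium turning pink or purple after gassing suggests too little CO2. For the serum, check the type, heat inactivation and concentration, usually 10% if you use horse serum. Some lots simply support knowlesi poorly.

To separate them, split one culture four ways at about 0.5% parasitaemia and 2% haematocrit, with old or new serum under trusted or new gas. Borrow known good supplies if yours are gone, or use a candle jar for the gas comparison. Start from a healthy culture if anyone has one, keep the red cells the same, and smear daily for three or four days. You want roughly three- to fourfold growth per cycle. Replace whichever component tracks with poor growth.

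If all four struggle, make fresh medium, get fresh red cells (Duffy-positive if human), check the incubator with a separate thermometer and test for mycoplasma. Either way, thaw a vial frozen before that week into the good conditions. I wouldn't count on the day 24 flasks, as even the control is two weeks overdue.

Once the parent has grown normally for a week, repeat with healthy late schizonts and the same two controls. If the no-DNA flask alone grows, check the drug concentration, DNA and electroporation. If the tag returns but the deletion doesn't after three weeks, make sure your arms are at least 800 bp, which usually lets a single cut work 3.5 kb from each arm. After that, consider guides nearer the ends, or a conditional knockout if the gene could be essential. In future, test each serum lot alongside the old one before switching.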